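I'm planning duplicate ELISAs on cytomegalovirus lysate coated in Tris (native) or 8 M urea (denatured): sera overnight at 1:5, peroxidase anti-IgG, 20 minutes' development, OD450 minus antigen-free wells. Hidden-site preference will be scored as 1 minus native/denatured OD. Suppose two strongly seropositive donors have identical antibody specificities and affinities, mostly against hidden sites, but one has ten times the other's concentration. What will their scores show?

I can cancel antibody concentration from this ratio only if both ODs rise in proportion to it. That is doubtful at 1:5. Strongly seropositive sera commonly remain positive at dilutions in the thousands, and overnight incubation drives binding towards completion. The denatured wells will probably be at a ceiling set by available antigen, substrate or the reader.

The native wells will not stay blank either. The minority of antibodies against exposed sites is still plentiful at 1:5, and adsorption unfolds some of the native protein. Extra antibody can therefore keep raising the native reading after the denatured one has stopped. As an illustration, native and denatured ODs of 1.8 and 3.0 score 0.40, whereas tenfold more antibody might give 2.9 and 3.1, scoring 0.06. Subtracting antigen-free wells cannot undo this compression.

I expect both scores to understate the hidden-site preference, with the more concentrated donor scoring lower despite identical specificities. If both sera saturate both coatings, both will score near zero. I would titrate each serum on both coatings, roughly from 1:100 to 1:100,000, and score 1 minus the native/denatured ratio of titres at a common, unsaturated OD. Those scores should agree. Shorter development alone would not fix saturated antigen.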